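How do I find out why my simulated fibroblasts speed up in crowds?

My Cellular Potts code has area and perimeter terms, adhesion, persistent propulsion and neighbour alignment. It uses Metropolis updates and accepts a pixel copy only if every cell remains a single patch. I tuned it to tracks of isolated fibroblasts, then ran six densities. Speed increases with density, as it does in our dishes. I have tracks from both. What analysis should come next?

You can go straight to comparing the model with your dishes and dissecting the mechanism.

A rising speed curve from a Potts model is suspect when propelled cells are free to break into pieces, because they can then leak through neighbours that should stop them. Your acceptance rule keeps every cell in a single patch, and you calibrated with that rule in place. That explanation is excluded, and you need no extra control series for it.

1. Run the model at the densities actually counted in your microscope fields, which can differ from the seeding densities. Discard the equilibration period.

2. Calculate speed over an interval long enough to suppress lattice jitter, for example 50 Monte Carlo steps, and keep that interval for all runs.

3. For real and simulated tracks, take the unit direction of movement e and compute C(τ) = ⟨e(t)·e(t+τ)⟩. Leave out lag zero, fit φ·exp(−τ/τp), and look at whether the fit follows the points. Check that both speed and the persistence time τp change with density as they do in the dishes.

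4. Compare clustering and neighbour alignment. Give little weight to local streams, since unsuccessful models make those too.

5. Turn off alignment and repeat the density series. Restore it, turn off adhesion, and continue through the other ingredients. This is the step that answers your question, because a term whose removal abolishes the rise is needed for it in your model. Alignment is a sensible first candidate, as cells heading the same way obstruct each other less.

6. Repeat the informative comparisons across plausible propulsion strengths and contact energies to see whether the explanation depends on one particular setting.

If the model matches, report that its contact rules are sufficient to produce the behaviour. Whether your fibroblasts also respond to something in the medium must be settled at the bench.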